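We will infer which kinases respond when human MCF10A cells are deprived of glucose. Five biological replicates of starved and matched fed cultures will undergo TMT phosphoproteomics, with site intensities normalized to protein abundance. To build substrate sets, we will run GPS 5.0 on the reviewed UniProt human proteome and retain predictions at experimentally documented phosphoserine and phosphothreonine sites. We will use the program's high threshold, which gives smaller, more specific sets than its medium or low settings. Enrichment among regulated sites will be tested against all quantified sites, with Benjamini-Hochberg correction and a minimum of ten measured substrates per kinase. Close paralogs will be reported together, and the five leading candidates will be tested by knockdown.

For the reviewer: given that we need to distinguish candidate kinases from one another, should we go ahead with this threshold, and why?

Telling kinases apart depends on how much their substrate sets overlap. Many serine and threonine kinases recognize similar motifs, so relaxing a prediction threshold tends to add weak matches shared among several enzymes. In glucose deprivation, a real AMPK response could then lift the scores of other kinases that favour nearby basic residues. The high threshold should limit that blurring better than the medium or low settings.

The main potential cost is that strict sets might leave too few measured substrates to test. Here, however, predictions are drawn from documented sites across the reviewed human proteome, and a TMT phosphoproteomic experiment ordinarily quantifies thousands of sites. I would expect many kinases to retain ample coverage. The minimum of ten measured substrates removes those whose scores would rest on a handful of observations. Some responsive kinases may be missed, but admitting weaker predictions to recover them would work against the stated aim.

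Other sources of misleading enrichment are also addressed. Documented sites favour abundant, well-studied proteins, but using all quantified sites as the background removes much of the bias due to detectability. Starvation can alter protein levels, and normalization to protein abundance keeps those changes from being read as altered phosphorylation. Five replicates with matched fed cultures provide a reasonable basis for calling regulated sites, and the correction accounts for testing many kinases.

No threshold can separate enzymes with nearly identical sequence preferences, and a motif match does not establish which kinase acts in the cell. The proposal does not depend on either assumption. Close paralogs are reported together, and the enrichment serves to nominate five candidates for knockdown, which tests their involvement independently of the predictions.

I am confident that the high threshold is the appropriate choice for this purpose, and the authors should go ahead as proposed.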